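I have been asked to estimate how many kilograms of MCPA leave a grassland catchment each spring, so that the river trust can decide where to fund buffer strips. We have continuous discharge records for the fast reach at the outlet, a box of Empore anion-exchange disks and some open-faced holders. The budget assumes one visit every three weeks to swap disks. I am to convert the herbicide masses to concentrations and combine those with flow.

My load estimate depends on getting usable disks back. With their faces exposed to that current, they could start breaking down around day seven, leaving me little I could reliably process by week three. I would only leave them bare for a yes-or-no check of one to four days. That lifetime is not well established across rivers, so I will put out spares and inspect them.

For the load, I need 0.2 µm polyethersulfone membranes over the disks and a calibration of that same assembly. I also need more visits. Covered disks should survive a fortnight, but they can be halfway to equilibrium within six days. Treating flattened uptake as linear would understate a steady concentration, and the kilograms with it.

I will fit the MCPA calibration masses to M(t) = M∞(1 − exp(−kt)) and take the slope up to ln(2)/k. Dividing by mean water concentration gives Rs. I will swap disks within that half-time, fortnightly at the latest, and calculate concentration as M/(Rs × t). Multiplying by each interval's discharged volume gives a load, which remains approximate if concentration changes with flow.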